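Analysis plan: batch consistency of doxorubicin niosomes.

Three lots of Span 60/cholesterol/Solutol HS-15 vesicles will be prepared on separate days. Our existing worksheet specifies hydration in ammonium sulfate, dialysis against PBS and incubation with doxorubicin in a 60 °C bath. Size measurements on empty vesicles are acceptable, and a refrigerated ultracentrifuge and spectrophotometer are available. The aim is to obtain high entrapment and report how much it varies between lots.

Two worksheet conditions will change. Loading will take place at room temperature, because these membranes are already permeable to the drug and a hot bath seems to discharge the gradient. The external buffer will be pH 9 Tris, which should give around twice the entrapment of PBS, probably by increasing the uncharged share of doxorubicin.

Each lot will be handled as follows.

1. Combine Span 60, cholesterol and Solutol in a 55:35:10 molar ratio, and hydrate with 120 mM ammonium sulfate.
2. Sonicate and extrude while the vesicles are empty, so that sizing cannot spill drug.
3. Exchange into 0.1 M Tris, pH 9.0, shortly before loading, including any material already dialyzed against PBS.
4. Add 0.5 mL of 1 mg/mL doxorubicin in saline to 4.5 mL of vesicles containing about 5 mg of membrane. This ratio is only a starting point.
5. Keep the mixture unheated and dark, without stirring. Withdraw aliquots after 15, 30 and 60 minutes, as entrapment may peak and decline.
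6. Set aside some of each aliquot and immediately centrifuge the rest at 4 °C. Dilute the unspun portion and supernatant identically into 1:1 isopropanol and Tris, and measure at 482 nm with matched standards.
7. Compute entrapment (%) = 100 × (1 − supernatant concentration/total concentration). Report the mean and range across lots at each time.

We anticipate roughly 55–70%, so unentrapped drug must be removed before use. Vesicles with Tris inside and outside may take up about a third of the drug, and we will report this control before crediting uptake to the gradient. Because alkali can precipitate or destroy doxorubicin, we will also centrifuge drug alone and check total recovery after incubation.

Support for these conditions is modest, and the effect of pH has not been separated from that of buffer identity. A portion of each lot will therefore follow the old worksheet to verify the improvement.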